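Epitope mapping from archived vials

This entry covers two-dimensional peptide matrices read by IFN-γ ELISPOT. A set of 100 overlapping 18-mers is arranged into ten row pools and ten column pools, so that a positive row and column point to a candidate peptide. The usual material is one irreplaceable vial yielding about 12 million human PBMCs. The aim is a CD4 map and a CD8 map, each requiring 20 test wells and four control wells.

1. Rock all the cells, at 6 million/ml in PBS with 2% serum, with five to ten washed anti-CD8 Dynabeads per expected CD8 cell (20 minutes, 4°C). One separation covers both matrices, whereas two depletions would consume two vials.
2. Recover the free cells through two magnet passes for the CD4 matrix. Selecting CD4 cells on beads instead risks losing most of their signal.
3. Save the bead pellet and wash it twice for the CD8 matrix. Without detachment or added presenting cells, it responds about as strongly as CD4-depleted PBMCs.
4. Give each fraction 1 ml of medium per 5 million starting PBMCs and load 100 µl per well, so that every well represents 500,000.
5. Stimulate for 24 hours at 3.3 µg/ml per peptide for CD8 and 0.33 µg/ml for CD4. Less peptide can hide CD8 hits, while the higher concentration may leave only a third of the CD4 spots.
6. Because supporting data are sparse, particularly for CD4 losses and weak responses, rehearse on replaceable responder cells first. Titrate both doses and compare against conventional depletion.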